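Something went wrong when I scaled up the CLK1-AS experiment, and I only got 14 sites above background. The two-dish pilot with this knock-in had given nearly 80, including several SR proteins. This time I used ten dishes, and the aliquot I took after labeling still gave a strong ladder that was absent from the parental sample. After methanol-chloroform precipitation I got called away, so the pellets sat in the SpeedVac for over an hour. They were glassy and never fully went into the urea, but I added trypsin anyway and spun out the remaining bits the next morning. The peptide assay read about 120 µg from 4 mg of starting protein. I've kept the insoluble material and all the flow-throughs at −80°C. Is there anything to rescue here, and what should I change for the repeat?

Yes, most of your sample is probably still in the insoluble material. Recovering 120 µg from 4 mg is only 3%, and the strong ladder shows that labeling worked, so the overdried pellets are the likely culprit.

Cover that material with 1 to 2% sodium deoxycholate in 100 mM ammonium bicarbonate, let it swell, then grind and sonicate until evenly dispersed. Dilute to 1% or less and digest overnight at 37°C with shaking, using Lys-C at 1:100 and trypsin at 1:50. Acidify, spin out the deoxycholate and desalt promptly, since thiophosphate is acid sensitive. For stubborn pieces, try 6 M guanidine, diluted below 0.6 M before trypsin. Avoid iodoacetamide, which would block covalent capture.

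Measure peptide yield before using more beads. A milligram or more is well worth capturing. If little comes out, assay the saved flow-throughs from any desalting step, and consider whether protein was lost at the precipitation interface.

For the repeat, precipitate in pilot-sized portions, skip the SpeedVac, and air-dry for only a few minutes so the pellets remain damp. Dissolve them fully before adding trypsin, and look for at least 50% peptide recovery. Check that your C18 cartridge can handle the load, allowing roughly 100 mg of sorbent or more for 4 mg. If you get called away, leave the pellets under methanol in the freezer.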